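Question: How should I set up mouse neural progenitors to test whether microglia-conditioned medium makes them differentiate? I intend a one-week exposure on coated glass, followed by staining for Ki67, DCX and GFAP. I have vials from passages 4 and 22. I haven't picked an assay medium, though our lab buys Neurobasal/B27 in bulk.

Best answer: You're choosing the background against which an unknown signal must show itself. Recipient cells can be receptive in one medium, or at one age, and partly unresponsive in another. Your progenitors might divide less yet gain no markers, and you would wrongly decide that microglia have no say in their fate.

In human neural stem cells given monocyte-conditioned medium, Neurobasal/B27 can conceal differentiation although proliferation declines, and long passaging can abolish the glial response. That evidence is limited and has no known mechanism, so for mouse cells it is only a suspicion.

To check, split your passage 4 cells between KnockOut DMEM/F-12 and Neurobasal, both with 2% B27. Give each the same conditioned batch, matched cell-free controls, and a known inducer for each lineage. Masking should appear as a marker rising in one base only. Trust a negative when it holds in both and the inducers work.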